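Evidence that a process has begun will exaggerate how often it finishes. In fruit flies, sequencing can confirm that an inserted sequence makes extra small RNAs, yet their effect may appear only after a neighboring selection marker is removed. The marker possibly causes them to be made in an inactive form.

Likewise, stem cells frozen in gels can look healthy the day after thawing, then stall and die, probably from cooling too fast. The mechanisms differ, but each measurement stops before the point of failure.

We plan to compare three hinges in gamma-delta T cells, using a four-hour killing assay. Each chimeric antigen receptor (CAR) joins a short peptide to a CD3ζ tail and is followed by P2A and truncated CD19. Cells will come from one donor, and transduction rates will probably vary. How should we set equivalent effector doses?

Counting CD19 is tempting, but like RNA reads or next-day viability, it leaves a requirement untested. In conventional T cells, P2A-linked CD34 can stain strongly while one hinge variant's CAR is nearly absent. The cause is unknown, and the risk with this marker and cell type is only suspected. It would inflate the effective dose and wrongly condemn a hinge, so verify receptor protein first.

1. Lyse about five million cells per construct, plus untransduced cells.
2. Blot equal protein for cytoplasmic CD3ζ. Seek an additional band above the endogenous 16 kDa one.
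3. Correct its intensity for loading and marker-positive fraction.
4. If a band is faint, sequence that construct and test it marker-free. Move all three into one working format and verify again.
5. If the marked constructs express comparably, equalize with untransduced cells and dose by marker-positive count.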